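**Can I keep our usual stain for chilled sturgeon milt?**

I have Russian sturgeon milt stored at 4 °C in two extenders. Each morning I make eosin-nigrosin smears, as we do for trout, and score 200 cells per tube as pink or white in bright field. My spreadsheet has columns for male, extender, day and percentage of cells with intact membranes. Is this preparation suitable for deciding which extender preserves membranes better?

**Best answer**

Yes, carry on with eosin-nigrosin. Stain choice becomes a problem in this species when you measure sperm size or judge shape, because plain eosin and Diff-Quik can swell the heads while showing tails poorly. That work calls for Spermac.

Your outcome is the proportion of cells that exclude dye, so no head dimension enters the result. Eosin-nigrosin remains suitable for that purpose. Keep the contact time consistent, count white cells as intact and pink cells as damaged, and compare the extenders within each male across the storage days.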